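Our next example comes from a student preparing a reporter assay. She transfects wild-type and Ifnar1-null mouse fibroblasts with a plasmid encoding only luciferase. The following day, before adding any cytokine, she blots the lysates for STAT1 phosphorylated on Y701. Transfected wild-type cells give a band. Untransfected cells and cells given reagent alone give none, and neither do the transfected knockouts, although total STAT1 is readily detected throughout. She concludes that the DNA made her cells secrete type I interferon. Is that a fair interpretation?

Yes, it is. To see why, ask what the plasmid makes.

Had it encoded STAT1, we would have another explanation to consider. Transiently overproducing STAT1 can be enough to get it phosphorylated on Y701, even in cells lacking the type I receptor. Induction then looks too small, and defective cells can look healthy. This happens in some systems and not others, and we do not know why, so you check with untreated and receptor-null samples.

But her plasmid makes luciferase. All the STAT1 on her membrane comes from the cells' own genes, so that explanation does not apply. Her band requires DNA and requires IFNAR1, which is just what you expect when cells sense foreign DNA, release interferon and respond to it.

She can therefore carry on in the ordinary way. She should split each transfected genotype into untreated and IFNβ-treated wells, express phospho-Y701 relative to total STAT1, and divide the treated value by the untreated one. Keeping untransfected wells alongside will show her how far the DNA has raised the baseline.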